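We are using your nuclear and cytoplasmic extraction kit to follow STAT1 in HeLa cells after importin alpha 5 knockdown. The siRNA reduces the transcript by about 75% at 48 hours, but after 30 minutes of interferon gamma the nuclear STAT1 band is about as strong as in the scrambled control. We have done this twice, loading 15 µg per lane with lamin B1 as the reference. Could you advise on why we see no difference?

The most likely explanation is that enough importin alpha 5 protein remains to import STAT1. A 75% fall in transcript can leave considerable protein at 48 hours, and by 30 minutes nuclear STAT1 is near its plateau, which hides slower import.

Please blot for importin alpha 5 first. If much remains, extend the knockdown to 72 or 96 hours, with a second transfection or another siRNA. Then sample at 0, 5, 10, 15 and 30 minutes, using both your usual interferon dose and a tenfold lower one. Probe for STAT1 phosphorylated at Tyr701 as well as total STAT1, because unphosphorylated STAT1 enters the nucleus independently of importins.

Cytoplasmic carryover could also mask a difference, and lamin B1 will not reveal it. Probe your existing nuclear extracts for tubulin or GAPDH. If either is prominent, or unstimulated cells give a strong nuclear STAT1 band, add a wash of the nuclear pellet in cold cytoplasmic extraction buffer. Keep phosphatase inhibitors in all buffers, and load 5, 10 and 15 µg to confirm that the signal is not saturated.

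If the protein is well depleted and early import is still normal, related importins such as alpha 7 may be compensating. We would then suggest a combined knockdown, with importin beta 1 knockdown as a positive control and immunofluorescence as an independent readout.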